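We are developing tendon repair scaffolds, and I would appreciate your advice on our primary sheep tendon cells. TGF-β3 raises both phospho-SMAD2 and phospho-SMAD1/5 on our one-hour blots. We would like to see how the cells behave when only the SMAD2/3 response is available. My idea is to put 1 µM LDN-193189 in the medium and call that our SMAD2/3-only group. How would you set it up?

That group would probably retain some SMAD1/5 activity, since LDN-193189 stops BMP-driven phosphorylation more completely than TGF-β-driven phosphorylation. Pair it with a little SB-431542, starting at 0.125–0.25 µM. This exploits the greater sensitivity of SMAD1/5 phosphorylation to TGFBR1 inhibition, so SMAD2 should be mostly spared. The range was worked out in mammary cells and needs checking in yours. Repeat your blot across an SB-431542 dilution series, holding LDN-193189 at 1 µM. Use the least SB-431542 that eliminates the phospho-SMAD1/5 rise, provided the phospho-SMAD2 rise stays nearly intact.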